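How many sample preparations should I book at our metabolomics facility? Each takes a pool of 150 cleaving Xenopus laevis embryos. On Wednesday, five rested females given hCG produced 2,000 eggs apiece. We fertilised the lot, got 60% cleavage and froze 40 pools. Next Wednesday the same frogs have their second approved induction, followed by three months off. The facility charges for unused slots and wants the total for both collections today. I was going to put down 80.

Book about 66, and ask whether you can add slots later. Females re-induced after seven days usually lay as many eggs again, but those eggs may fertilise less well. Budget for 0.65 times your first cleavage proportion: 10,000 × 0.65 × 0.60 = 3,900 embryos, or 26 new pools. Reaching 80 would take two or three additional rested females, since you already use every egg. The cleavage penalty is less certain than the steady egg yield, and clutches vary widely, so score the first divisions and update your booking that day.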